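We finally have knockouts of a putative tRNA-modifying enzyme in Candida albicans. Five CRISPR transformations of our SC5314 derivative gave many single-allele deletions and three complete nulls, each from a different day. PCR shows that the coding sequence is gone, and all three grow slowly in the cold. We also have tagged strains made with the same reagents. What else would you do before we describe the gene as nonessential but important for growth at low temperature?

Sequence all three nulls and their immediate parent before making either claim, with single-allele deletions and tagged strains as controls. Your parent is heterozygous, and the deletion may be survivable only after extensive loss of heterozygosity (LOH). That selection would operate in every transformation, yielding matching clones with perfect PCR results. Their newly homozygous variants could also cause cold sensitivity.

Identify the parent's heterozygous positions, then graph alternate reads / total reads across each strain's chromosomes. LOH appears where values near 0.5 give way to 0 or 1. Zoom in beside the gene for short tracts. Calculate 2 × window depth / median nuclear depth in 500-base windows to distinguish copy-neutral changes from chromosome loss.

Similar LOH frequencies in controls point to editing. LOH found only in nulls, especially with one shared haplotype, suggests selection without proving it.

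Nulls with otherwise parental genomes support dispensability under your conditions. If all have extensive LOH, leave essentiality unresolved until you repress a covering copy in verified heterozygous cells and sequence survivors. Test cold growth against each null's own add-back.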